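To measure a lipid in plasma, analysts spin away the platelets that also contain it. A moderate spin works best. Prolonged hard spinning lifts the reading a little again, possibly by releasing lipid from red cells.

To test enamel-repair coatings, researchers supply dissolved mineral. Too rich a supply gives disordered deposits, probably by spontaneous precipitation, and hides a good coating. Either procedure, intensified too far, produces an artefact that gets attributed to the sample.

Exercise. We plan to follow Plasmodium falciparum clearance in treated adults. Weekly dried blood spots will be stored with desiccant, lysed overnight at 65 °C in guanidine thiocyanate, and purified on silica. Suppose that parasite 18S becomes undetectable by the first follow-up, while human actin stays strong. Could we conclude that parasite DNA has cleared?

Solution. The intensified procedure here is lysis, and its effect could be credited to the medicine. Residual infections would be missed and clearance dated too early.

The particular fact needed is that overnight lysis can render scarce parasite DNA undetectable while recovering more human DNA. Its cause is unknown, and it means that strong actin cannot support the conclusion.

Process every time point with one hour of lysis and immediate purification. Add a blank and a positive spot near 2,000 parasites/mL to each batch. Judge the extraction by that spot's parasite Ct, and accept negatives only when it amplifies as expected.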